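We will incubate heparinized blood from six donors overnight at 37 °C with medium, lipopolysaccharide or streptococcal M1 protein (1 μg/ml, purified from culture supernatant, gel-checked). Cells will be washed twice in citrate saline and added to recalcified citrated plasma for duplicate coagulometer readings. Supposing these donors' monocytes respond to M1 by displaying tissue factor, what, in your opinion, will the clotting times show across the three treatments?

Tissue factor on the washed cells will bind plasma factor VII and start coagulation once calcium is restored, so the question is whether anything else carried along could obscure that.

Heparin is the obvious candidate, because it would prolong clotting in every group. Two washes should dilute it roughly a hundredfold or more, with further dilution in the assay, leaving too little to hide a strong tissue factor signal. The citrate wash does not strip this membrane protein, and recalcification overcomes the residual citrate.

Co-purified bacterial products could also activate monocytes, and a gel would miss them. However, streptococci make no lipopolysaccharide, and at 1 μg/ml M1, a 1% impurity would be only 10 ng/ml. A potent lipoprotein or stray endotoxin could contribute at that level, but you are supposing that M1 itself is active, so this would affect the size of the response without changing its direction.

I expect medium-treated cells to give the longest times, roughly several minutes, and both lipopolysaccharide and M1 to shorten them clearly, perhaps to half or less. Lipopolysaccharide will probably match or somewhat exceed M1 in effect, although that order may vary between donors.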